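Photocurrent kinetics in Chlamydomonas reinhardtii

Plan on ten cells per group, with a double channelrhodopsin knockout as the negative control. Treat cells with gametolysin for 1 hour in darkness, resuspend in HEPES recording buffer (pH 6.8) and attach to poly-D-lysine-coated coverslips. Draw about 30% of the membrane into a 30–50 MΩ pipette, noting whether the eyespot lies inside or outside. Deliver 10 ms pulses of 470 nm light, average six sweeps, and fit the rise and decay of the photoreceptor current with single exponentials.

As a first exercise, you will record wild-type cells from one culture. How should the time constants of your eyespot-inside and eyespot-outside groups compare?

If my comparison came out wrong despite a silent knockout, I would suspect something that distorts a real photocurrent, since the knockout has none to distort.

Could the enclosed membrane do that? The channelrhodopsins sit over the eyespot, and their current returns through the rest of the cell. Moving the eyespot across the seal therefore reverses the sign and changes the fraction I collect, but scaling a trace leaves its time constants alone. Filtering would need to differ by around a millisecond to matter. Tens of megohms and a few picofarads give roughly 0.1–0.3 ms, with much the same geometry in both groups.

Flagellar currents could also contaminate the decay, with a sign depending on where the flagella lie. They appear as a delayed, distinct spike, though, so I can inspect individual sweeps before averaging and keep them out of the fit.

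I expect the two groups to have essentially the same rise and decay time constants, within cell-to-cell scatter. The currents should have opposite polarity and will probably be larger with the eyespot inside. I would match the illumination, invert one group and fit both over the same window.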